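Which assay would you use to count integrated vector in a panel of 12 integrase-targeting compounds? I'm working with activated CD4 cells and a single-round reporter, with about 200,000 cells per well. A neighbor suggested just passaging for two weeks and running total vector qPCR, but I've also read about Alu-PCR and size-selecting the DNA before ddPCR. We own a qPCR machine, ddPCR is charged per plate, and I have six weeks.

I'd use nested Alu-LTR qPCR around day 3. It suits your cell numbers and leaves time for two rounds. Passaging clears unintegrated DNA, but dividing CD4 cells expressing even a Vpr-negative reporter appear to be outgrown. Vehicle wells then lose proviruses while silent ones persist, so a compound that also reduces expression, as LEDGINs can, may look inactive.

- Use nuclease-treated vector and aim for 20 to 30% reporter-positive cells. Test a few doses per compound in triplicate, in two or three donors.
- Include vehicle, uninfected cells and a raltegravir series up to 1 µM. The top dose shows background, ideally below 5% of vehicle.
- Expand in IL-2, count at each split to spot cytostatic compounds, and freeze pellets on days 3 and 7. Read the reporter on day 3 too, since low expression per copy suggests silencing.
- Run about 100 ng of DNA, normalized to RNase P, with no-Alu controls and a polyclonal integrated standard.

Fit dose-responses to day 3. The selection may vary with donor and reporter, so check it by dividing day 7 integrated copies by day 3 copies. If that ratio rises with dose, late counts understate inhibition. If it's similar across doses, your neighbor's cheaper method is reasonable for follow-up, though cytostatic compounds retain unintegrated DNA longer.

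Alu-PCR is noisier, and compounds that redirect integration can bias it by changing the distance to Alu repeats. Confirm the best few by size selection and ddPCR, also on day 3. This loses DNA, so pool wells to about a million cells and include raltegravir to check for residual circles.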